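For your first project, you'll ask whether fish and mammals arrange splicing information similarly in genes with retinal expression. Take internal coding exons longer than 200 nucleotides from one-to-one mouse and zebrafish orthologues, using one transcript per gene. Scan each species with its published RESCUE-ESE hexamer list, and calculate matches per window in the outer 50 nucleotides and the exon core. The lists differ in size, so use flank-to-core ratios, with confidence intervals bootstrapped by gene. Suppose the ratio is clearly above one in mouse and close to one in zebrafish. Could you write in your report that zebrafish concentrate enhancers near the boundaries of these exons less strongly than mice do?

Let's start with what the design handles. One-to-one orthologues give us comparable genes, one transcript per gene avoids counting exons repeatedly, and exons over 200 nucleotides leave a core of more than 100 after we remove both flanks. Bootstrapping by gene respects the dependence among exons, and we can put an interval directly on the difference between the ratios. So we can suppose that the numerical contrast is real.

Now we ask what the ratio cancels. If one list simply found twice as many matches everywhere, that factor would drop out. But the lists also contain different hexamers, and different hexamers have different positional profiles. Purine-rich or A-rich motifs may rise towards exon ends while others stay flat or fall. Our ratio is effectively an average of those profiles, weighted by the motifs that happen to be on the list.

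Could the lists just be faithful descriptions of each species' enhancers? We can't assume so. RESCUE-ESE predicts motifs from their enrichment in exons over introns and in exons with weak over strong splice sites. What passes those thresholds depends on the training set and on the genome's composition, including its introns, which are notably AT-rich in zebrafish. We could therefore have identical enhancer arrangements in both animals, with a mouse list rich in boundary-biased motifs and a zebrafish list diluted by flat ones. That would give precisely our result, with tight intervals, because we changed the species and the measuring instrument together.

We therefore shouldn't write that sentence yet, as there is a substantial risk that the difference belongs to the lists. We should scan both species with both lists and with their shared hexamers. If zebrafish remains flatter with the same motifs, we can report weaker boundary enrichment of predicted enhancers in these exons. If the pattern follows the list, we have no grounds for the species claim.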